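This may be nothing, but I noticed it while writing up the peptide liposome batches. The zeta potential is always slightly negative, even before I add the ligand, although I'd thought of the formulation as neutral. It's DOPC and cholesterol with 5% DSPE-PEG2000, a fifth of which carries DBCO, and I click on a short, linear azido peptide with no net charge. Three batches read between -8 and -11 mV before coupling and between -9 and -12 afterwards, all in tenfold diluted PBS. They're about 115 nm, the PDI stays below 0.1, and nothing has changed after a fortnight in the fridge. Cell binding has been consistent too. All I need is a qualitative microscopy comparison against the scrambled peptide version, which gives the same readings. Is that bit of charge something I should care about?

No, that small negative charge is expected for this formulation, and you can go ahead with the microscopy.

DOPC is zwitterionic and cholesterol is uncharged, but DSPE-PEG2000 is an anionic lipid. Attaching the PEG converts the positively charged amine of DSPE into a neutral linkage, leaving the phosphate's negative charge unbalanced. The same applies to the DBCO version, so about 5% of your lipid is charged before any peptide goes on. Readings around -10 mV are ordinary in diluted PBS, and in culture medium the extra salt will screen that charge further.

The shift of about 1 mV after coupling is within normal measurement scatter, and you would expect little change from a neutral peptide on at most 1% of the lipid. Your size, low PDI, storage stability and consistent binding all describe a well behaved preparation. Most usefully, the scrambled version gives the same readings, so overall surface charge would not explain a difference between the two.

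For the comparison itself, the usual matching is enough:

- Apply the same lipid concentration and check that the two preparations have similar fluorescence, so a brighter batch does not look like better binding.
- Keep incubation time, temperature and washes the same, ideally using cells plated together.
- Set the exposure on the brighter sample without saturating it, then use identical acquisition and display settings for both.

In the write-up, you could say: "The liposomes were slightly negative (-8 to -11 mV before and -9 to -12 mV after coupling, in tenfold diluted PBS), consistent with the anionic phosphate of DSPE-PEG2000." Add the measurement pH and temperature, since zeta potentials are only comparable under matching conditions.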